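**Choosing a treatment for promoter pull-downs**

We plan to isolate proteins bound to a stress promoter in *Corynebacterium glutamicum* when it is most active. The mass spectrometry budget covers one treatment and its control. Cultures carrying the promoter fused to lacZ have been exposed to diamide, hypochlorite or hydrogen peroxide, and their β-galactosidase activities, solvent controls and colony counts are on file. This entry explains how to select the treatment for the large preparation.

1. Hold off choosing the highest activity. Oxidants can damage β-galactosidase to different degrees, so the best inducer may look weak and the budget go to the wrong condition. Solvent controls and colony counts cannot expose this.
2. Repeat each treatment in three independent cultures, taking RNA and extract from each flask so that the readouts are comparable.
3. Quantify the native transcript, lacZ and a demonstrably steady reference by RT-qPCR. Include reactions lacking reverse transcriptase, because leftover DNA also amplifies.
4. Compute ΔCt = Ct(target) − Ct(reference). Provided amplification is nearly perfect, induction is 2^(ΔCt control − ΔCt treated).
5. Select the treatment by mRNA, since that measurement needs no working reporter. Record enzyme results alongside it.
6. Before using activity to check large batches, expose untreated extract to the chosen dose or solvent for the full treatment time. Withhold reductant until the assay, because it quenches oxidants.
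7. Also treat cells carrying a constitutive fusion, since activity falling relative to lacZ mRNA reveals interference inside cells. Accept enzyme readings only if neither check shows losses beyond replicate scatter.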